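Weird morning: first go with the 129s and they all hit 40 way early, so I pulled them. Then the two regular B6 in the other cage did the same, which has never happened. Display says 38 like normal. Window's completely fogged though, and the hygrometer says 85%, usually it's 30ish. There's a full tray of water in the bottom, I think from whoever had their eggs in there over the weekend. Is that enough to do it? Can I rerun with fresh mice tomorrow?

Yes, that's enough, and it's very likely the cause. At 38°C mice can barely lose heat to the air, so they depend on evaporation, largely by spreading saliva, and 85% humidity takes most of that away. Your usual B6 doing the same points to the chamber, so today tells you little about the 129s.

The other possibility is that the egg user changed the vents, fan or calibration, or moved the sensor, leaving it hotter than the display says. An independent thermometer at cage height will settle that.

You can rerun tomorrow if the chamber passes an empty run today:

- Remove the tray, empty any reservoir and switch off any humidifier. Clean and disinfect it, since it's had eggs and warm standing water in it, then dry it with the door open.
- Put the vents back to their usual position, check that the fan runs and replace damp bedding.
- Run it closed for an hour or two. You want a measured 38°C, a clear window and humidity staying around your usual 30%. If it stays humid, look for trapped water or a blocked vent. If it reads hot, get it recalibrated before using it.

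Tomorrow, start with a couple of fresh B6 and read their temperatures every five minutes during the climb. If they still overshoot, stop and check the airflow and your temperature reader. If they follow your normal curve, try two 129s separately with the same close watch and your usual cutoff. The 129s may be fine at 38°C, but some strains need a chamber several degrees cooler than B6, so start them at about 33.5°C and go up by 0.5 to 1°C each time they level off below target.

Make sure today's mice are all out, at room temperature with water and wet food. Check their temperature and weight over the next few hours and again tomorrow, because overheated mice can turn hypothermic afterwards. Call the vet if any are cold, hunched or wobbly. Log the incident and keep them out of the experiment, as prior heating changes the next response.

A note on the door saying "tray empty, humidity under 40%" should prevent a repeat.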